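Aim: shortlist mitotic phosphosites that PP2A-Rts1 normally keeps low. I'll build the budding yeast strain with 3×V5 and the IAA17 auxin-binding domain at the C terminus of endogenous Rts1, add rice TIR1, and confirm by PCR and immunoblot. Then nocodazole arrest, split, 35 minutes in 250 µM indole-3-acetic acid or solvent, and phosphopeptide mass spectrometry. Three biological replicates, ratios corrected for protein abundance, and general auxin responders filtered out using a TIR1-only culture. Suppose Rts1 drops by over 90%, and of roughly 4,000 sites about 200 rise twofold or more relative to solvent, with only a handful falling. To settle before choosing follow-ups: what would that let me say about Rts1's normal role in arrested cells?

The V5–IAA17 tag is meant only to make Rts1 detectable and degradable, but it could also hinder holoenzyme assembly or localisation, and TIR1 can cause some degradation without auxin. Either would leave the solvent control short of normal activity. To overturn the interpretation, however, tagged Rts1 would have to be largely inactive, and removing an inactive protein would change little. About 200 sites rising with only a handful falling is the pattern expected from losing a working phosphatase. Partial impairment would mainly compress ratios and shorten the list, without creating false hits.

Indole-3-acetic acid is also a weak acid that can affect yeast signalling, including TORC1. That could matter at 250 µM, but the TIR1-only culture identifies those responses. Solvent effects are matched, and the abundance correction removes changes that merely reflect more protein.

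Nocodazole removes microtubules and kinetochore tension as well as synchronising the cells, so it determines which kinases Rts1 is opposing. Both halves share that state. A difference could arise if depletion let many cells escape arrest, but mitotic exit would cause widespread loss of phosphorylation at Cdk sites. The short treatment and the scarcity of falling sites argue against that.

The result would support the conclusion that PP2A-Rts1 normally keeps about 200 sites, roughly 5% of those measured, at low phosphorylation in nocodazole-arrested cells, and is continuously needed to do so. That is a sound shortlist, though probably an incomplete one, given residual Rts1 and overlapping phosphatases. It does not establish that each site is a direct substrate, because 35 minutes allows effects through downstream kinases. The best follow-ups are large responders that rise earliest after depletion, particularly on proteins that colocalise with Rts1 or carry an LxxIxE docking motif.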